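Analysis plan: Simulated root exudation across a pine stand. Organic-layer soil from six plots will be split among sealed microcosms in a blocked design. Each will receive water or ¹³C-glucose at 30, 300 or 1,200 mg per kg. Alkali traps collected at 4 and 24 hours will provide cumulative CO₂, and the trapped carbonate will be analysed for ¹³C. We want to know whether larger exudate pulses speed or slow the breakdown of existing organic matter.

Trapped carbon comes from whatever microbes respire, which need not track what they decompose. Given glucose, they can switch fuel while attacking organic matter for nitrogen. Native respiration may then fall while gross nitrogen mineralisation increases severalfold, so traps alone could give the wrong direction. We will therefore pair them with ¹⁵N pool dilution. Net ammonium change would confound production with uptake.

1. We will pilot the highest dose and shorten the intervals if ammonium becomes too scarce to measure.
2. Every microcosm, including controls, will have three extraction companions with identical treatment and moisture. These will receive thoroughly mixed 99 atom% ¹⁵NH₄Cl at about 3 mg N/kg, kept low to avoid damping the response.
3. Companions will be harvested immediately, at 4 hours and at 24 hours. We will shake 10 g of soil with 50 mL of 1 M KCl for one hour and filter.
4. Ammonium will be diffused onto acid traps with MgO for about three days, then analysed for nitrogen per soil mass (M) and ¹⁵N atom% excess (E).
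5. With A as blank-corrected atom% ¹³C, native CO₂ will be total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
6. Gross mineralisation over time t will be [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) when M is unchanged. We will compare intervals, because this assumes constant rates and no return of immobilised label.
7. Carbon and nitrogen priming will each be calculated within plots as amended minus control.

Responses in the same direction will support faster or slower decomposition. Reduced native respiration with increased mineralisation will be reported as decoupling, without concluding that decomposition slowed.

Extra ammonium could also come from microbial turnover or selective use of nitrogen-rich compounds. Evidence for decoupling is limited to one site, so our dose series will check whether it occurs here. Neither flux establishes long-term carbon storage.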